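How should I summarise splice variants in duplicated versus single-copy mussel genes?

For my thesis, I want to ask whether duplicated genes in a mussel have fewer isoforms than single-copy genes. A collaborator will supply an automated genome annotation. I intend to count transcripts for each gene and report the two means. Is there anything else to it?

Annotated transcript counts can stop at a fixed maximum that need not be a biological limit. This happens at ten in Ensembl's Atlantic salmon Ssal_v3.1, release 112. Your mussel file may be fine, but check, because cutting off high counts can lower one group's mean more than the other's.

Before splitting or filtering the genes, tabulate distinct transcripts per gene across the full GTF. A tail that fades into a few scattered large values means you can keep everything and compare as planned.

If it ends sharply or bunches at the top, look for a limit in your collaborator's pipeline documentation, or check those genes in an independent annotation. With a ceiling, treat the top count as "this many or more", keep that bin in your plot, and report its share of both duplicated and single-copy genes. The first test to try is a permutation Wilcoxon stratified by expression, with those genes tied highest, then repeated without them to see whether they drive the answer.

Ask for the unfiltered GTF and make that table before calculating either mean.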